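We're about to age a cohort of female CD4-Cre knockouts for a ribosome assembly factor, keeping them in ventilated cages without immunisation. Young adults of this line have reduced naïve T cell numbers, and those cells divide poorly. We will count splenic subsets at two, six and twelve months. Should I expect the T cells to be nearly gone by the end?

You are leaving poor dividers to compete for a year in a space that the body tries to keep full. Under those conditions, even very rare healthy cells can inherit most of it.

CD4-Cre leaves a few cells undeleted, and lymphopenia pushes them to expand as CD44-high cells. I would therefore expect fewer naïve cells, but quite possibly a stable or growing CD44-high pool that disguises the mutants' decline. Which lineage, and when, varies by knockout.

At each age, including the first, genotype sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 populations, however normal their frequencies. If floxed and deleted bands both appear, estimate the undeleted share by qPCR and subtract it from your counts. A pool that keeps the gene means that mutants were displaced, and offers no evidence that they turned into memory cells.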